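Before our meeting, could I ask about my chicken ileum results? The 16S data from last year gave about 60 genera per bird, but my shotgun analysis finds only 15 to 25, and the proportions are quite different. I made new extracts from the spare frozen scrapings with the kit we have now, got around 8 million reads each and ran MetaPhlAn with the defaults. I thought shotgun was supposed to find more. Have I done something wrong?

Probably not. The likeliest explanation is that MetaPhlAn needs reads on specific marker genes, so it misses rare or poorly represented organisms that 16S picks up. Ileal scrapings can also be over 90% chicken DNA, so your 8 million reads may include only a few hundred thousand bacterial ones. Finding 15 to 25 genera would then be unsurprising.

The new kit could also shift proportions, especially if the bead beating differs, as could 16S primer bias and copy number. Last year's 60 may include trace contaminants, and names may differ too, particularly since Lactobacillus was split.

Before the meeting, map a few samples to the chicken genome and count what remains. Then harmonize the names and check whether the missing genera were mostly below 1% in the 16S data. If so, and few nonhost reads remain, depth is your answer. If plenty remain, check that you used MetaPhlAn 4, and try Kraken2 with Bracken, using a confidence of about 0.1 and a database containing chicken and its gut bacteria.

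If the dominant genera still disagree, running 16S on a few old and new extracts together will test the extraction effect. For rare genera, 16S remains the economical choice for scrapings. Bring the host percentages and a comparison of the top ten genera, and we'll have plenty to work with.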